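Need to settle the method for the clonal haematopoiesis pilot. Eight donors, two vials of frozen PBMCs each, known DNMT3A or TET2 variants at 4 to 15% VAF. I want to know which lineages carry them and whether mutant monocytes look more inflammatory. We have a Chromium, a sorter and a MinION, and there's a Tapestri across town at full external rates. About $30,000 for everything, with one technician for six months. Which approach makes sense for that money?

I'd run 10x 5' expression and genotype the cDNA by targeted MinION sequencing, backed by DNA genotyping of sorted lineages. Tapestri genotypes cells better, but its standard DNA and protein assay won't give you inflammatory expression.

Use one vial to sort monocytes, B, T and NK cells for ddPCR or deep amplicon sequencing. Use the other for 10x, enriching monocytes and pooling hashed donors across four lanes. Allow roughly $18,000 for 10x and sequencing, $5,000 for sorting and genotyping, and $7,000 in reserve, assuming salary is covered.

Both genes are modestly expressed, so only a minority of cells will be genotyped. Pilot two high-VAF donors first, comparing monocytes within each donor and remembering that dropout makes some mutants look wild type. Nanopore genotyping can also overcall mutants, so check against the sorted monocyte VAF, and confirm that expression differences keep their direction using only UMIs also seen in that gene's Illumina reads. If recovery is poor, switch to plate-based TARGET-seq on fewer donors.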